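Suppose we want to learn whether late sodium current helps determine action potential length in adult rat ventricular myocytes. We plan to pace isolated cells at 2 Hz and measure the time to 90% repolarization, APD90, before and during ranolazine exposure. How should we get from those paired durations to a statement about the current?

An action potential's duration depends on the sum of all membrane currents. Between stimuli, an isolated cell obeys

C × dV/dt = −(late sodium current + all other currents),

with outward current counted as positive. Removing only an inward current favors repolarization. But a drug can change both terms, and sodium-selective voltage clamp does not report their sum. Showing that one other current, such as IKr, is negligible removes just one part of the second term. Neither observation fixes the direction of the APD90 change.

This matters in practice. In isolated ventricular cells from young adult male mice, at 1 Hz and 35–37 °C, acute 30 µM ranolazine prolongs APD90 despite late current block and negligible IKr. The more selective eleclazine shortens it at 10 µM, even in wild-type cells. Competing actions on other currents would fit the equation, but remain an untested explanation. Rat cells at 2 Hz lie outside those established conditions, so their response must be measured.

Each recorded change combines a drug effect with drift, and cells begin at different durations. The procedure follows from this.

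1. Record baseline and exposure values in each cell, and compute P = 100 × (exposure − baseline) / baseline.
2. Do the same with time-matched vehicle. The drug effect is D = mean P with drug − mean P with vehicle.
3. If D is clearly positive, ranolazine prolongs APD90, although D cannot say why. Try 10 µM eleclazine in the same design.
4. If D is clearly negative, keep ranolazine as a shortening control for these conditions without assuming selectivity.
5. If D is indistinguishable from zero, verify late current block and try another blocker, since opposing terms can cancel.
6. If you add a disease model, treat healthy cells too, because shortening need not reflect excess current.

Finally, no single drug's D identifies which term changed. Apply an unrelated selective blocker, and assign late current a role only if that also shortens APD90.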